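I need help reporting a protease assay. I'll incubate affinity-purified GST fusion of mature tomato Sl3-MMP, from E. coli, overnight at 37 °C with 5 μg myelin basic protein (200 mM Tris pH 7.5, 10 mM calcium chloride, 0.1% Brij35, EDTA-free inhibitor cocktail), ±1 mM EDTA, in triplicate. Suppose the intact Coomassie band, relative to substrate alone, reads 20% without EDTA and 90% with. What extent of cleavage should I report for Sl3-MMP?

If your figure later proved wrong despite clean controls, the likeliest place to look would be the enzyme preparation, because neither substrate alone nor EDTA identifies which protein did the cutting. GST is not a protease, so the tag can be dismissed. Traces of E. coli proteases deserve more thought, since myelin basic protein is disordered and easily cut overnight. However, affinity purification removes most host protein, your cocktail suppresses the common serine and cysteine proteases, and EDTA prevents nearly all the loss. To overturn the result, a contaminant would have to co-purify, escape the cocktail, depend on metal and outperform the purified metalloproteinase. That is possible, but much less likely than Sl3-MMP cutting a substrate that this family readily accepts.

You might also wonder whether 1 mM EDTA can work in 10 mM calcium. It will be almost entirely calcium-bound, but it binds zinc roughly a million times more tightly, so it can still take up the catalytic zinc by exchange. The recovery to 90% indicates that inhibition worked. The remaining 10% loss could reflect cleavage before the zinc was removed, a little metal-independent proteolysis or ordinary densitometry error, and it is too small to change the interpretation.

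I would report that the GST–Sl3-MMP preparation cleaved about 80% of the intact myelin basic protein overnight at 37 °C, roughly 4 of the 5 μg, compared with about 10% in the presence of 1 mM EDTA. The EDTA-sensitive loss is therefore about 70 percentage points, which is the conservative figure to attribute to Sl3-MMP. Give the enzyme amount and incubation time, and describe this as endpoint loss of the intact band, since it measures neither a rate nor the number of bonds cut. An identically purified catalytic glutamate mutant would make the attribution formal, but your result reasonably supports metalloproteinase activity as it stands.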